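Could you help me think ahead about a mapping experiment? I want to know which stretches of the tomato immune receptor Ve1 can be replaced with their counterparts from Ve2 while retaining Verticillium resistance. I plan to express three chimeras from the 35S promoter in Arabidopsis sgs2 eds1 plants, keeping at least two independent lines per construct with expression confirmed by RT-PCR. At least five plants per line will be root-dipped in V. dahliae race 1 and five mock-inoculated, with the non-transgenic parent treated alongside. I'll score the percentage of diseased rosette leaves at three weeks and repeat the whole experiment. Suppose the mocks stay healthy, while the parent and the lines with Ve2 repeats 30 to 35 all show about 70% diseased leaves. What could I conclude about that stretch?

To read disease as a loss of receptor function, you need intact Ve1 to protect the same host, so the genetic background deserves a close look. The sgs2 mutation is helpful because it reduces transgene silencing. The eds1 mutation, however, removes a signalling component that Ve1-mediated resistance depends on, in Arabidopsis as well as tomato. Even a fully functional chimera would therefore be expected to give little or no protection in these plants.

That effect is large enough to explain your whole result, and your controls would not reveal it. Healthy mocks show that the symptoms come from inoculation, the diseased parent shows that the fungus is infective, and RT-PCR shows that the transgene is transcribed. None shows that this host can mount Ve1 resistance. I would expect your other two chimeras, and intact Ve1 if you added it, to be about as diseased as the parent too.

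You could therefore conclude nothing about whether repeats 30 to 35 are replaceable, since roughly 70% disease is expected either way. Put the constructs into sgs2 plants with functional EDS1, include full-length Ve1 and Ve2 lines as positive and negative controls, and check that the proteins accumulate. If Ve1 protects there while the chimera accumulates but fails to protect, you can conclude that the Ve2 version of that stretch cannot substitute for the Ve1 version.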